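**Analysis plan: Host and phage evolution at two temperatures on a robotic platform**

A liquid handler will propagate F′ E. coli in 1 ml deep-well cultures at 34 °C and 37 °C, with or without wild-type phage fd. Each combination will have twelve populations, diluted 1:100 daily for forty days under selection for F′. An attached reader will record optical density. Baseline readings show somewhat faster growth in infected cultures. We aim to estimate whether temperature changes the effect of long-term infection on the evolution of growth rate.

The estimate requires that infection last. With dilution alone, an unmarked filamentous phage can vanish from most populations even when it speeds growth and its receptor plasmid is retained, probably because inheritance is imperfect. Growth may stay fast afterward, so unequal losses could pass for a temperature effect. We will therefore supply susceptible cells and measure phage directly.

1. **Choose the supplement.** About 1% uninfected cells per transfer can maintain M13, but the minimum is unknown and our conditions differ. We will pilot 0%, 0.1%, 1% and 10%, and adopt the lowest fraction that retains fd at both temperatures. Larger additions replace more of the evolving hosts.

2. **Prepare the ancestor.** Each day's uninfected overnight will be started from frozen stock in the experimental medium, so that it does not evolve alongside the lines.

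3. **Program every transfer.** For 1%, the robot will combine 980 µl of medium, 10 µl of the previous whole culture and 10 µl of ancestor diluted 1:100. The fraction is f = A/(A + E), where A and E are ancestral and transferred cell numbers, each obtained as volume times density. We will adjust the ancestor dilution when densities differ.

4. **Match the controls.** Phage-free populations will receive the same fraction, because the supplement introduces gene flow.

5. **Measure persistence.** Every fifth day through day forty, we will spot 2 µl of filtrate from every population onto a 0.7% agar overlay seeded with susceptible ancestor. Testing controls will reveal carryover between wells. Negative populations will undergo PCR for residual phage genes. Positive spots will be scored as production, without inferring the proportion of infected cells.

6. **Fit the model.** We will model growth rate change by temperature, assigned phage treatment and their interaction, with populations as replicates. We will report losses by temperature and separately describe lines that stayed positive. Conclusions will apply to a regime that includes host immigration and horizontal transmission.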